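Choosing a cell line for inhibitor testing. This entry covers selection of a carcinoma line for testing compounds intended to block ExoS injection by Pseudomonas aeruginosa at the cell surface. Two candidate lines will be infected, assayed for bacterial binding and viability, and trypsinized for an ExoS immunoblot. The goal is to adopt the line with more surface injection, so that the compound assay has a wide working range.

Do not choose on band strength and binding alone. MTC and MTLn3 rat carcinoma cells, infected with effector-deficient bacteria expressing plasmid-borne ExoS, bind about equally but differ several-fold in uptake and protected ExoS. Whether other pairs do so is uncertain, so check yours. Otherwise, a compound that reduces uptake might be credited with blocking injection.

1. Record the band as protease-protected, cell-associated ExoS. Trypsin would also spare whatever internal bacteria contain or secrete, although their contribution to the band is unresolved.

2. Infect chamber slides of both lines, starting at 10^7 CFU/ml for 3 hours. Keep medium, dose and time the same as for the blot. This is a sensible precaution without a proven benefit.

3. Apply anti-lipopolysaccharide antibody to the intact cells, so that only external bacteria acquire the first color.

4. Fix, permeabilize and stain all bacteria in a second color. Internal bacteria will now show that color alone. This method is serviceable, though not demonstrably better than others.

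5. Leave some wells unpermeabilized. Every labeled bacterium there should carry both colors, or your internal counts cannot be trusted.

6. Count internal and external bacteria in about 150 cells per condition, across several independent infections. Repeat for every strain, because ExoS itself changes uptake.

7. Compare the between-line ratio of internal bacteria per cell with the band ratio. If the stronger-band line consistently holds more, even at low counts, the blot is ambiguous. Do not divide by uptake, since the injection difference could still be real. Similar counts weigh against uptake but cannot prove injection, as internal bacteria might secrete unequally in the two lines.

8. Make the selection. If both lines essentially lack internal bacteria and match in binding and viability, adopt the stronger-band line as the better injection host. If not, describe the assay as measuring protected effector, leave the route open, and report uptake beside the band for each compound.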